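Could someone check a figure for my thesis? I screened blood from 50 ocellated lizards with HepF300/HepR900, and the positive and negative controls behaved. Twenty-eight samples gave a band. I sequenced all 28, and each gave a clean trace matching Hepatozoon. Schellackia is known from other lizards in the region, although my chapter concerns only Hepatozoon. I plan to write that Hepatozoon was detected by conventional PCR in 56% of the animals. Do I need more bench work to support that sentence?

No, your sentence is supported as it stands.

The tally goes wrong with these primers when some products read as Schellackia or Lankesterella. The pair preferentially amplifies those eimeriorinids in mixed infections, so such a read can conceal Hepatozoon however clean it looks. Those animals have to remain undetermined until a hemogregarine-specific PCR, melt-curve qPCR or positive smear resolves them.

You sequenced every band, however, and every one was Hepatozoon. An animal masked in this way would have turned up as an eimeriorinid sequence, and you have none. There is nobody to reclassify or retest on that account. Divide positives by animals screened, 28/50 = 56%, and state the primers and sample type.

Keep the words "detected by conventional PCR," because light infections can fail to give a band and qPCR would probably find more. That is an ordinary limit of sensitivity. Also avoid adding that the lizards were free of Schellackia, since a Hepatozoon read does not exclude it. Neither point changes your figure.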